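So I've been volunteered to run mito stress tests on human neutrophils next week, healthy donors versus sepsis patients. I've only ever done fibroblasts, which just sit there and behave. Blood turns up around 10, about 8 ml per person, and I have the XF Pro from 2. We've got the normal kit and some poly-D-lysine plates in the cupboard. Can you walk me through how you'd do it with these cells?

Neutrophils respire very little, and activation can swamp that signal, so I'd run an oxidative burst assay alongside the stress test. Practice on healthy blood first, titrating density and FCCP.

- Isolate promptly from EDTA blood by magnetic negative selection, since gradients lose the low-density neutrophils in sepsis. Expect roughly 10 million or more. Keep them at room temperature, handle gently, check purity and match delays between groups.
- Hydrate the cartridge overnight. Use XF RPMI, pH 7.4, with 10 mM glucose, 2 mM glutamine and 1 mM pyruvate.
- Around 1, seed 200,000 cells in 50 µl, with five or six wells per condition. Spin at 200 g for one minute without braking, gently top up to 180 µl, and incubate for 45 minutes at 37°C without CO2.
- Inject 1.5 µM oligomycin, about 1 µM FCCP, then 0.5 µM each rotenone/antimycin A, with three readings per stage.
- In separate wells, inject rotenone/antimycin A and then 100 nM PMA, and follow the burst for an hour.

Your poly-D-lysine plates should do if they're XF Pro compatible. If resting cells spread and OCR climbs, try Cell-Tak.

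Put a healthy donor on every plate and report ECAR too, since these cells are mainly glycolytic. Inspect the raw traces, because rising OCR after rotenone/antimycin A makes the calculated mitochondrial values unreliable.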